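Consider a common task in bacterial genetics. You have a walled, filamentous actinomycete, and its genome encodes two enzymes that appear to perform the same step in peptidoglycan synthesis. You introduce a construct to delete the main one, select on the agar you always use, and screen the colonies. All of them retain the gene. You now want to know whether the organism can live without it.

Those plates cannot tell you, because a mutant may be unrecoverable on a medium that supports it well once established. For murG in Kitasatospora viridifaciens, where MglA is the backup, select on high-sucrose L-phase medium, LPMA. Stay on it through the second crossover, when the gene is actually lost. Confirm by sensitive PCR that no copy remains, and only then move promptly to routine maltose-yeast extract agar to judge growth. The evidence covers one gene in one species, so try both media side by side in your own organism.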